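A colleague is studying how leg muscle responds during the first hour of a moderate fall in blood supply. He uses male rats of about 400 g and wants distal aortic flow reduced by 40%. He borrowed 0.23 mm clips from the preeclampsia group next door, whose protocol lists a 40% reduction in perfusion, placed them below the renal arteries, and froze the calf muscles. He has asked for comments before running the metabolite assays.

These muscles probably experienced severe ischemia. In the pregnant rats for which the clips were made, a 0.23 mm gap removes more than four fifths of distal aortic flow on placement. The protocol's 40% does not describe that measurement. Perfusion pressure is a separate quantity, and tissue flow measured days later has probably benefited from compensation.

Hold the assays and size the clip in a few males first. Begin near 0.43 mm, with 0.38 and 0.48 mm available. That starting point rests on older calibration work and may not carry over to these animals.

Fit a transit-time probe around the aorta between the clip site and the iliac bifurcation. Keeping anesthesia constant, record ten minutes of baseline, apply the clip, and record five more minutes. Each rat's percentage reduction is 100 × (1 − clipped flow / baseline flow). Open the gap if it overshoots 40% and close it if it undershoots, in small increments because the response is nonlinear.

Measure the borrowed clips too, so that the frozen samples can be labeled correctly.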